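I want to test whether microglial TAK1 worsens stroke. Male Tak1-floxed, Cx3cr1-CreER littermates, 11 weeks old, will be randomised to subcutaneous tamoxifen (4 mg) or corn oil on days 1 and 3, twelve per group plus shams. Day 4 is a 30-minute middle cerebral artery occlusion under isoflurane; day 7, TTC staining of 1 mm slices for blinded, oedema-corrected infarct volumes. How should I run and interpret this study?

Your groups differ in two ways: one loses TAK1, and that same group alone receives tamoxifen. Could the drug itself change the infarct? Each dose is roughly 160 mg/kg, released slowly from oil, and the last comes only a day before occlusion. Tamoxifen and its active metabolites enter the brain and will be present while the infarct develops. They affect oestrogen signalling and inflammation, and tamoxifen can be neuroprotective in rodent ischaemia. Smaller infarcts could therefore appear even if TAK1 were irrelevant. Randomisation, blinding and shams cannot separate those explanations.

The timing also weakens any claim about microglia. Cx3cr1-CreER recombines in some monocytes and other macrophages too. Waiting about four weeks lets the drug clear and circulating cells be replaced, while microglia retain the deletion, as do long-lived border macrophages.

As written, the study measures the combined effect of tamoxifen and deletion. Instead, give identical tamoxifen doses to floxed Cre-positive mice and their floxed Cre-negative littermates, ideally adding Cre-positive mice with wild-type Tak1 to control for the driver allele. Wait four to six weeks, confirm deletion in sorted microglia, then occlude with blood-flow monitoring and keep your blinded, oedema-corrected TTC analysis. Conclude that TAK1 in microglia, or related resident macrophages, worsens stroke only if the knockouts have smaller infarcts than the tamoxifen-treated controls.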